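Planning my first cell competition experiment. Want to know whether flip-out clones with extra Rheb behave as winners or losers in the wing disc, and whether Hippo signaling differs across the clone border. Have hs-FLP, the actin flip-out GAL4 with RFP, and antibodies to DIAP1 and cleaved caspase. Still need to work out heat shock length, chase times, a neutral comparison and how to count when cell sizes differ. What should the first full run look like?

Run Rheb and neutral clones side by side, with two chase times. I'd expect bigger Rheb cells without much killing of neighbors, so don't take larger clones as proof of winning.

- Cross your flip-out stock to UAS-Rheb and to UAS-lacZ as the neutral control (UAS-GFP in crosses with lacZ reporters). Collect eggs for 4 to 6 hours and keep vials uncrowded at 25°C.
- Heat shock in a 37°C water bath at 48 or 72 hours after laying, and dissect at about 120 hours, giving 72 and 48 hour chases. Pilot 5, 8 and 12 minutes, aiming for a few separate clones per pouch, and include an unshocked vial.
- Stain for DIAP1, cleaved caspase and DAPI, and image stacks of 15 to 20 discs per condition. Include the basal side, where dying cells collect.
- Count nuclei per clone and clones per disc, recording area separately. Treat discs as your replicates.
- Score caspase and DIAP1 inside clones, within two cells outside, and farther away, normalizing deaths to cell number.

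Winners should show excess death just outside the border relative to controls, while losers die at their own edges and become scarcer with the longer chase. Rheb itself can cause death throughout a clone, so compare edges with interiors before calling it a loser.

Rheb can also lower DIAP1 protein and bantam activity, apparently independently of Yorkie, so neither can settle your Hippo question. Use ex-lacZ plus fj-lacZ or a minimal diap1 enhancer reporter, or in situs for these genes, with yki RNAi to confirm that you can detect a decrease.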